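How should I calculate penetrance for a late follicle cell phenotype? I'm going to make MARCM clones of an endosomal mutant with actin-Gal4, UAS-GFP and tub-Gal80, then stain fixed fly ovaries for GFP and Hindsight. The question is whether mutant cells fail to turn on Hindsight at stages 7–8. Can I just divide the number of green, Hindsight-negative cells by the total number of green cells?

A cell turns green when Gal4 escapes repression, ideally because recombination has removed Gal80. But in one set of stocks like yours, some follicle cells show apparently leaky GFP from stage 6. Non-mutant cells could therefore swell your denominator and lower the penetrance. The mechanism and the reach across stocks remain open questions.

Scoring only through stage 5 would miss your window, so prepare females lacking only FLP. Match Gal80 copy number, heat shock, temperature, dissection, staining and imaging, then count green cells by stage in both groups.

Your fallback is marking clones by loss of ubi-nuclear RFP. There, pipetting damage can remove RFP and other proteins together, so missing Hindsight would not confirm a clone. Separate ovarioles gently with needles, and pipette only after fixing, with 1000 µl tips. Look for twin spots, reject patches with condensed DNA and diffuse nuclear signals, and distrust residual RFP.

If controls are dark at stages 7–8 and experimental flies have clones, use your fraction. If they contain green cells, switch markers.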